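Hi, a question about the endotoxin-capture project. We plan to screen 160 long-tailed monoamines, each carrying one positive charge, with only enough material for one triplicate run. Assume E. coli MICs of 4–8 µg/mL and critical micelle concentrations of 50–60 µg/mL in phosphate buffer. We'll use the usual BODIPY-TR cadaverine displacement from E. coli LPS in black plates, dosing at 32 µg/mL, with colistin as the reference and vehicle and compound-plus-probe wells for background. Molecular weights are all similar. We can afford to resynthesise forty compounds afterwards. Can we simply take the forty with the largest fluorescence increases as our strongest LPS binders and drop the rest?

We have several things in our favour. Similar molecular weights make equal masses roughly equimolar, and the compound-plus-probe wells cover intrinsic fluorescence and direct effects on the dye. At 32 µg/mL we are below the stated critical micelle concentrations, so free micelles shouldn't dominate in a comparable buffer. Being above the MICs is harmless in a cell-free assay, although those values tell us little about LPS affinity.

To take the top forty, we also need tighter binding to give more fluorescence at this dose. If we assume a molecular weight around 300, we are adding about 100 µM compound, against the few micromolar of probe and LPS typically used. Long-tailed cations can bind by both charge and insertion among the lipid A chains, so a single charge doesn't guarantee weak displacement. A compound that displaces half the probe at 2 µM and another that needs 10 µM would give roughly 98% and 91% displacement on a simple binding curve. A fivefold difference has almost vanished.

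Near that ceiling, other effects can set the order. Amphiphiles can form mixed aggregates with LPS below their own critical micelle concentrations, changing the dye's environment and brightness. Our background wells contain no LPS and would miss this. The weaker binder could then read higher in all three replicates, and colistin would provide a reference signal without correcting the order. We don't know how many compounds will saturate, but we would find out only after spending the material.

Taking the brightest forty therefore carries a substantial risk of discarding our best binders. We should spend the same stock on duplicates at 0.5, 2, 8 and 32 µg/mL, which needs 85 concentration units against 96 for the planned triplicate at equal well volumes. We can then resynthesise the forty that reach half-maximal displacement at the lowest concentrations.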